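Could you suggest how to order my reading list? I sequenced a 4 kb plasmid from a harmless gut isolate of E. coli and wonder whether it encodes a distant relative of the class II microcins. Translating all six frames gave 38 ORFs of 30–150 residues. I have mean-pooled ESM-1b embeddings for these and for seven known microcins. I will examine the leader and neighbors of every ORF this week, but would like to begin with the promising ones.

Most people would sort by cosine similarity, and here that is fine. Trouble arises in whole genomes, where tens of thousands of unrelated ORFs can push a divergent microcin off the cosine shortlist for every query. Those searches call for Manhattan or Euclidean distance on unnormalized vectors, although labs report mixed results, so check with a known member when you run one. You have 38 ORFs and will read them all, so nothing can fall below a cutoff. Sort by cosine, start at the top, and judge each ORF by its sequence features.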